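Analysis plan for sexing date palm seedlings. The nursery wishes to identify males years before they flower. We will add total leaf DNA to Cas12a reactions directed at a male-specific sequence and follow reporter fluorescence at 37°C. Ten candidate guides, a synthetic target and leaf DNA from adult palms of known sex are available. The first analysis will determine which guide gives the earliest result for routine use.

The primary outcome will be half-time in the presence of palm DNA. Speed in clean buffer is an unsafe criterion because, in AsCas12a reactions without preassembly, synthetic random DNA slows some guides severalfold more than others and can reverse their order. Guides with purine-rich seeds (spacer bases one to eight) are generally slowed least.

We will shortlist purine-rich, low-GC seeds, treating this as a starting preference that is untested for genomic DNA and scarce targets. Each shortlisted guide will be run in triplicate on synthetic target at the concentration expected from a male sample, with and without female leaf DNA at the routine loading. Both conditions will have no-target controls and follow the nursery's order of assembly.

Fluorescence will be read every minute for 16 hours. After control subtraction, half-time is the first time a trace exceeds half its maximum. Slowdown, the half-time with leaf DNA divided by that without, will be a secondary outcome.

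The nursery will receive the guide with the shortest mean half-time in female leaf DNA.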